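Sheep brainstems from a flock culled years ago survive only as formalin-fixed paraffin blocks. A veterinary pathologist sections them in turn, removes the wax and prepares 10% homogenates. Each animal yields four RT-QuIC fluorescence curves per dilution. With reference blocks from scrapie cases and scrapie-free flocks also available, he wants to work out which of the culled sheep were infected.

A rising curve has three possible sources: the sheep's own prions, prions from another block, or spontaneous substrate conversion.

The first two can both recur, so replication cannot distinguish them. Transfer must therefore be removed physically. Shave each block with an unused blade, sample with another, and recut suspect blocks, including reactive negatives, likewise.

The third is sporadic and may fade on retesting. Hence require two or more of four wells, and judge a solitary rise together with four additional wells.

Now consider concentration. Dewaxed brain shows little inhibition at 10⁻² to 10⁻³, but in some laboratories negatives react there. Dilution reduces that background while eventually losing true signal. It follows that, once cutting is clean, calls belong at the one dilution that best separates positives, including weak ones, from dozens of identically processed negatives. Titrate from 10⁻² to 10⁻⁸, provisionally favoring 10⁻⁴ tissue (homogenate diluted 1:1,000). There, also require mean peak fluorescence above the negatives' mean plus five standard deviations.

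Because that starting value is borrowed from human tissue, confirm your choice on separate sheep of known status.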